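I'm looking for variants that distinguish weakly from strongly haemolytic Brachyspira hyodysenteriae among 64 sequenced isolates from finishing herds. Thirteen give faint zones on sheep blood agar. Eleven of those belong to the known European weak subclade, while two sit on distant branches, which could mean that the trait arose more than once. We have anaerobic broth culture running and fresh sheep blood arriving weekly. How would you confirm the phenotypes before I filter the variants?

The usual confirmation is a supernatant assay at one matched culture density, and its flaw is that some strains become strongly haemolytic only in denser cultures. Such a strain can pass as weak on agar and in every replicate at OD600 0.25, yet be fully active at 0.55. Your two distant isolates are the first to check for this.

Begin with those two and one subclade member, then work through the other ten. Grow several independent cultures of each and collect supernatant at OD600 0.25 and 0.55, allowing about 0.05 either way. Harvest a strong reference and a known weak control at the same densities. Use pilot growth curves to adjust the targets for your broth and instrument. Because 0.55 is not a validated threshold, sample later too if activity is still rising.

Assay on washed sheep erythrocytes, with sterile broth for background and detergent for complete lysis. From the absorbances, percentage lysis is 100 × (sample − broth)/(detergent − broth). Dilute supernatants when readings saturate. Test each isolate against the reference at each density separately, correct for multiple comparisons, and ask whether the difference is large relative to control variation.

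Keep the weak label only where lysis is clearly lower at both densities. An isolate that closes the gap is strong in capacity and should be flagged as density dependent. One lacking the later result is unresolved.

This matters because a density-dependent isolate may carry the variants typical of strong strains. Just one in your weak group can erase a marker from a filter that demands perfect separation. However, don't relabel from the tree, which would make the association circular. Your outliers may stay weak and represent independent origins.

Finally, run the filter with and without flagged isolates. If all confirmed weak isolates share a lineage, your hits may simply reflect ancestry.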